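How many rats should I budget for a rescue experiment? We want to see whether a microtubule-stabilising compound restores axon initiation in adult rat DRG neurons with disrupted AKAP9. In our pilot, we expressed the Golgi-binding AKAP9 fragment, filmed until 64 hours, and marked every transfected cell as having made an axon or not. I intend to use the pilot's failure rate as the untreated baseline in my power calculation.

Replace that baseline before calculating anything. The fragment is only suitable for short readouts around 24–36 hours. Over longer periods it reduces viability, so your failures probably include dying cells, and apparent rescue could simply mean better survival. Repeat the pilot by nucleofecting membrane GFP and BFP-marked Cas9 targeting AKAP9 before plating, alongside a non-targeting control. This knockout acts fast enough, but confirm protein loss at 48 hours and comparable survival. Calculate initiators divided by viable, initially axonless neurons for each rat, then use that baseline and its between-animal variation to set your numbers.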